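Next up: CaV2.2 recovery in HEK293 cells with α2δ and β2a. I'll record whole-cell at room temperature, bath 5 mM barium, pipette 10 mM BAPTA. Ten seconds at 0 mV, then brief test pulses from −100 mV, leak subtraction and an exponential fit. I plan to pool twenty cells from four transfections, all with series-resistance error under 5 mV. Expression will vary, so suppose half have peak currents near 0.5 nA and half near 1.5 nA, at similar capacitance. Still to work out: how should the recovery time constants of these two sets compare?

Your larger currents should mainly reflect more channels, which changes the amplitude of recovery without changing its rate. The main way that could fail is through the barium they admit. A sustained 1 nA for ten seconds brings in about 50 femtomoles, or roughly 25 mM in a 2 pL cell. Inactivation and exchange with the pipette reduce that, but your larger cells' currents could still temporarily exceed the BAPTA capacity.

For that to separate the groups, however, the accumulated barium would have to control recovery. It substitutes poorly for calcium at calmodulin, so CaV2.2 inactivation in barium is predominantly voltage-dependent. Barium at the mouth of each open channel is also similar in both sets. A modest load effect is possible, but a large one is unlikely.

Voltage error is a smaller concern. It stays under 5 mV at peak current and nearly vanishes at −100 mV, where recovery takes place.

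You should expect about the same recovery time constants in both sets, with no threefold scaling, so pooling is reasonable. Plotting each time constant against the charge admitted during the conditioning pulse will reveal any residual load dependence without extra recordings.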